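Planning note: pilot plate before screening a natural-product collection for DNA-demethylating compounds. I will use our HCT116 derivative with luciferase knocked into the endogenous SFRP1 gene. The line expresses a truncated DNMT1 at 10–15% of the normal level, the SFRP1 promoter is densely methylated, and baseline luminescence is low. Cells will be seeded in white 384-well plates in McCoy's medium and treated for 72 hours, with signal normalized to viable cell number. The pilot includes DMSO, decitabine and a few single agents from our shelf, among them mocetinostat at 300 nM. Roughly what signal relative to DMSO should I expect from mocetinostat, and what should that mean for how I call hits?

Mocetinostat inhibits class I histone deacetylases and does not directly remove DNA methylation. In ordinary HCT116 cells, densely methylated genes such as SFRP1 respond poorly to HDAC inhibition alone, which would suggest a signal close to DMSO. However, the same genes become responsive once DNMT activity is partly reduced, which is the basis of the synergy between low-dose decitabine and HDAC inhibitors.

Your line may already supply the first half of that combination. With truncated DNMT1 at 10–15% of normal, it has little reserve for maintaining silencing. Dense methylation and low baseline luminescence show that the promoter is off, but not how firmly, and repression could now depend heavily on deacetylation. A low baseline also means that modest transcription gives a large fold change. The screen could therefore yield reproducible hits that demethylate nothing, particularly since natural products include potent HDAC inhibitors.

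The dose is unlikely to prevent this, since 300 nM for 72 hours is around the range where mocetinostat acts in cells. Growth inhibition is largely handled by your viability normalization, except in nearly dead wells. Nonspecific activation of a transgene promoter is also a minor concern, because your reporter sits in the endogenous gene.

I would expect mocetinostat to be clearly positive, on the order of tenfold over DMSO and possibly much more, perhaps rivalling decitabine. That magnitude is a guess from the sensitized background, and your pilot will measure it. The risk is high enough that you should not treat mocetinostat as a negative control, or set the cutoff above its signal, which could discard weak but real demethylators.

Call primary hits against the DMSO distribution and describe them as SFRP1 reactivators. Reserve the term demethylating for those that reduce promoter methylation in a bisulfite assay, with decitabine and mocetinostat run alongside as references for the two mechanisms.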